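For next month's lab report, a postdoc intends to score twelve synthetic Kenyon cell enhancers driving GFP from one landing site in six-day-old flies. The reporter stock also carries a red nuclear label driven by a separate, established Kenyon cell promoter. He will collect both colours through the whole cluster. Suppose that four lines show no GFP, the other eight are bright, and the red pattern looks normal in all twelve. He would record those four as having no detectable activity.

He should go ahead and score the four lines as planned. Caution is needed when a dark reporter is the only information about the target cells, because GFP-negative lines with synthetic Kenyon cell enhancers can also lack the marker Dachshund. Such lines remain inconclusive until the cells can be identified.

Here the red label identifies them in the very brains being scored. It does not depend on the test enhancer, and its pattern is normal, so missing Kenyon cells cannot account for the missing GFP. A Dachshund stain or a new transformant would add work without being needed for this call.

He can use the red nuclei to locate the clusters, assess GFP throughout them with the same settings for every line, and compare it with background. The bright lines demonstrate that the green channel works. Showing both colours in the figure will let readers see the cells for themselves.

On the supposed results, he should report eight of twelve enhancers as active and four as having no detectable Kenyon cell activity in six-day-old adults.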